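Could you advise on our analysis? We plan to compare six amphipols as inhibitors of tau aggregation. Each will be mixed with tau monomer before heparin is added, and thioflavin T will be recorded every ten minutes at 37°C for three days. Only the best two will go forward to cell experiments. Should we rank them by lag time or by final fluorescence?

Both rankings assume that a probe finds its target equally well in the presence of six different potential binding partners. A partner that lies across the recognition site makes the target seem rarer, and the most effective cover produces the biggest apparent loss. Structural biologists meet this when certain antibody fragments bind isolated HIV envelope subunits but miss the closed assembly, probably because neighbouring subunits are in the way.

Your polymers could similarly stand between dye and fibril. That would lower the plateau and could delay a detectable rise, so either ranking might select the two best at hiding fibrils.

This is only a suspicion for tau. It arises because monomeric Aβ42 in non-ionic amphipol can form abundant fibrils while thioflavin T barely responds, possibly owing to a polymer coat. The same amphipol keeps oligomers transferred from detergent free of fibrils, and fluorescence hardly tells the difference.

Before ranking anything, wait until the polymer-free control has aggregated, then examine it and all six mixtures by negative-stain electron microscopy. Include each polymer alone and inspect several fields. If any dim mixture is rich in fibrils, rank by pelleting instead, calculating the sedimented fraction as 1 − (supernatant concentration / total concentration).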